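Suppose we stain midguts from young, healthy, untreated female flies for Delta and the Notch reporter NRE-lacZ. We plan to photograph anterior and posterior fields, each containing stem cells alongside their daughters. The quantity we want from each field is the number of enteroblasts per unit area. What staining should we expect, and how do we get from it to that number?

NRE-lacZ responds to the strong Notch signalling in enteroblasts and misses the weak target expression in stem cells. Blank cells therefore mislead when they are taken as evidence that Notch is off.

Here, however, only enteroblasts enter the count. Expect them to be bright and the Delta-positive stem cells to be blank. In normal midgut, each labelled progenitor then contributes one enteroblast, and undetected stem cell expression changes nothing. It follows that enteroblast density equals lacZ-positive progenitors divided by epithelial area. Go ahead with NRE-lacZ and count as usual.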